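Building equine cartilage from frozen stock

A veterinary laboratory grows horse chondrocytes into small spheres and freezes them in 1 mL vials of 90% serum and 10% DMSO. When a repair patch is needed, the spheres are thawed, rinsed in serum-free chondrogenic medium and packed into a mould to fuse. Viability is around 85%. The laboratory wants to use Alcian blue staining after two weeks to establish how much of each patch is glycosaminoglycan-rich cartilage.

Change the rinse before trusting the stain. Going straight into serum-free medium withdraws protein and DMSO together, which can kill the outermost cells, presumably through a sudden fall in oncotic (protein osmotic) pressure. These cells are a minority, so viability looks respectable, but they lie exactly where spheres must join. The patch can retain pale, glycosaminoglycan-poor seams and stain more weakly overall.

Remove the DMSO while protein stays high. Thaw at 37 °C and, using warm solutions, wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum. Allow five minutes in 50% serum and five in 10% serum, then wash and resuspend in serum-free medium. Fuse young spheres at 2% oxygen, since 20% also gives pale joints.

The evidence is limited and the mechanism unproven, so verify the benefit in horse tissue. Compare gradually washed, directly rinsed and never-frozen spheres of the same donor, age and oxygen exposure. Locate dead cells by confocal live/dead imaging, with an ethanol-killed control, then examine joints and Alcian blue-positive area on day fourteen.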